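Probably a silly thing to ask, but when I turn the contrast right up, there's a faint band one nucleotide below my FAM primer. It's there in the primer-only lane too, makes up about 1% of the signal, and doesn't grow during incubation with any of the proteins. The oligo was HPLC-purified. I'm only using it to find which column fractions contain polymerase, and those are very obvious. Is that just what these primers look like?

Yes, that's normal. It is almost certainly a trace of primer that came out of synthesis one nucleotide short. HPLC doesn't completely separate this from the full-length oligo, and 1% is a good result. Since it's in the primer-only lane and doesn't grow with protein, it gives you no reason to suspect a nuclease.

Keep using the primer and pool your active fractions as planned. Just leave a primer-only lane on each gel, and if several fractions extend all the primer, rerun them at a tenfold dilution to find the true peak.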